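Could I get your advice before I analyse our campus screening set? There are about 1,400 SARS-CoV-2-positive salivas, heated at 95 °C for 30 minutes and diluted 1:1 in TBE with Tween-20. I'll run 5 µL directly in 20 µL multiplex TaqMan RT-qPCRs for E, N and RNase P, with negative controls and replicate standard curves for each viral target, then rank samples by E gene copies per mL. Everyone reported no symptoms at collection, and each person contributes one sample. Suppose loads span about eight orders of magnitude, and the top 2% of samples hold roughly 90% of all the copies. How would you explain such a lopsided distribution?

A viral RNA molecule waits in saliva largely sheltered inside a virion or cell. Heating releases it, suppresses much of the RNase activity and nicks the strand, after which EDTA limits metal-catalysed cleavage. Only a stretch of roughly 100 bases must survive to be counted. Differences in survival might shift readings severalfold, which is small against a hundred-million-fold range.

That fragment then meets primers whose efficiency could influence the ranking. However, every sample meets the same E primers, and their own standard curve corrects for efficiency. Changing primers might swap close neighbours but would hardly turn a low sample into a high one. A binding-site mutation could affect occasional samples, which would show as disagreement with N.

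The lopsidedness is therefore best explained by what the virus was doing before collection. It multiplies exponentially, peaks briefly and is cleared over days to weeks, and each sample catches one moment of that course in a host with its own peak height. These multiplicative differences give a roughly log-normal distribution, in which one sample at 10¹⁰ copies per mL equals 10,000 at 10⁶. The top 28 or so people were probably caught near a high peak, which can occur before symptoms or without them.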